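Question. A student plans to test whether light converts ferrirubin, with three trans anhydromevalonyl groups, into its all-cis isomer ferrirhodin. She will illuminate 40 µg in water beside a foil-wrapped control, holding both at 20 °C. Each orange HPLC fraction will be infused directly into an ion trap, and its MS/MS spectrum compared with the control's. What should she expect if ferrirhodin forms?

Model answer. Heating by the lamp is the obvious concern, but both samples are held at the same temperature.

More important is that she is looking for a change that leaves the mass unaltered, in a molecule still bound to a metal. Fragmentation depends on the form of the ion selected, and isomers that break differently when free can break alike as complexes. Her orange fractions are iron complexes, and these two give similar spectra. She should therefore expect little difference even after complete conversion, and might wrongly conclude that no ferrirhodin had formed.

The protonated, iron-free ligands can be told apart, although the reason is unknown. She should heat a portion of each aqueous fraction with excess 8-hydroxyquinoline at 60 °C for 30 minutes, extract five times with chloroform, and desalt the aqueous phase on C18. She should then fragment m/z 958.47 at about 35% normalized collision energy. The trans control will expel an internal hydroxyornithine (130.074 Da) while keeping all three acyl groups, giving a strong peak at 828.399. An all-cis product will mainly shed successive acyl groups of 112.052 Da, giving 846.42, 734.37 and 622.32.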